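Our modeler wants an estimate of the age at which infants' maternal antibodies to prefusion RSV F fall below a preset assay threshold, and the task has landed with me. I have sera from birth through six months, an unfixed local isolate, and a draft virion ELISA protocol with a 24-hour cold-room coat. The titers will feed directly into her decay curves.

A hurried estimate could put the crossing too early, because titers would read low on virions depleted of prefusion F. A day at 4 °C can do that to sensitive isolates without lowering total F. Unless ours proves cold-tolerant, I will use a short 20 °C coat and assay at once. Evidence beyond suspended virus is lacking, so I will track P/(P + T) against baseline at both temperatures, taking P from prefusion-specific AM22 and T from palivizumab after background subtraction. Only titers from well-preserved plates will enter her model.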